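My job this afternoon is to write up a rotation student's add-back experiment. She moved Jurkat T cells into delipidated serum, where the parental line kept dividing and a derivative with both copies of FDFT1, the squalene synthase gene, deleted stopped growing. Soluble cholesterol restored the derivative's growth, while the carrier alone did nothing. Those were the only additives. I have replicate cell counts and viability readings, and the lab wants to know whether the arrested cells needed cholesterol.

Ordinarily I'd read rescue as replacement of a missing product, which can mislead when the supplement removes the inhibition. That arises with 25-hydroxycholesterol, because soluble cholesterol can restore the SREBP-2 targets it represses. Here, though, nobody added an oxysterol, and the block is a deletion. No change in transcription can bring squalene synthase back, so I don't need qPCR to show that the block survived. I'll compare growth with cholesterol against carrier within each replicate and report that these cells need supplied cholesterol to grow in delipidated serum.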